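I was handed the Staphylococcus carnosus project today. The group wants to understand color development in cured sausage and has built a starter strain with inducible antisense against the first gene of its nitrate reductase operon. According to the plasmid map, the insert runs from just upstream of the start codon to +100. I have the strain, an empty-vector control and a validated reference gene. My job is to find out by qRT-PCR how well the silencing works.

Ordinarily I would put both primers well downstream, where they cannot pick up the antisense or its plasmid. But that assumes the whole message disappears. If it is cut at the paired site and the tail survives, I could declare a good construct dead. A second downstream pair would only repeat the mistake.

So my main amplicon has to span the boundary. I will put the forward primer around +20, well within the covered stretch, and the reverse around +180, completely beyond it. That product needs RNA unbroken across most of the paired site, and the antisense offers the reverse primer nowhere to bind.

I still want an amplicon at roughly +250 to +370 and one in each later operon gene, to map the extent of the loss. To see the antisense itself, I will pair an insert primer with one in the transcribed vector sequence.

Silencing may wear off, so I need early and late harvests. After DNase treatment, one random-primed cDNA per sample will serve all the assays. For each amplicon separately, I will take target-minus-reference Ct in induced cells, subtract the same quantity in uninduced cells, and report 2^(−ΔΔCt) as the fraction left.

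What could fool me? Plasmid free of chromosomal DNA must give essentially nothing with the spanning pair, and inducer must not shift its signal in the empty-vector strain. Abundant antisense might also hamper the reactions, so I will combine induced and uninduced RNA equally before reverse transcription and look for their linear average.

If only the spanning product drops, I will call the effect local. If later genes drop, they could share responsibility for any color change. If nothing drops despite antisense induction, I will measure nitrate reduction in case translation is blocked.

The evidence for surviving tails is thin and not consistent across labs. My own comparison of positions will have to settle it for this operon.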